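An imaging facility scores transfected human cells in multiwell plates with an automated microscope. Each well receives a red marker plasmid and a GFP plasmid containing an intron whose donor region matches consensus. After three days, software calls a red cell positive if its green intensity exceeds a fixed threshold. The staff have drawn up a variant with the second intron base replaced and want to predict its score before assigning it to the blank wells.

A positive call arises when a cell makes enough correctly spliced message to exceed a threshold, T. Approximate its signal as F = kNs, where N is plasmid number, s is the fraction spliced productively, and k is signal per fully productive copy. The cell counts when N > T/(ks).

Lowering s thus only raises the copy number required. If most transfected cells lie well above that requirement, percent positive barely moves. Darkness requires s to approach zero.

Experience with natural genes suggests that one donor substitution achieves this. With consensus flanks it does not, probably because U1 can still pair. Predict a substantial positive population for the proposed blank. A second hit, in the other donor base or a flank, is needed to turn it off.

Accordingly, replace both donor bases for the blank wells. Image that construct beside the parent, the single mutant, and marker-only cells at one threshold, and require it to match marker-only background. Record intensity, since counts saturate. The model is simplified and the rule comes from one intron, so this plate is your check.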